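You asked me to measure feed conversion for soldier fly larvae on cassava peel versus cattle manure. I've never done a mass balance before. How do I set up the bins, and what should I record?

Set up four bins per feed, plus four on chicken feed to show that the larvae are healthy. Use 2 to 3 litre tubs with mesh lids, each holding 500 counted five-day-old larvae and 100 g of feed dry matter at about 70 to 75% moisture (roughly 350 to 400 g wet). Grind the peel, and use manure from cattle not recently dewormed. Randomise positions at 28°C.

Record these for each bin:

- At the start, weigh the empty tub, feed and larvae, and keep spare feed and larvae for drying.
- During the run, note escapes and anything added. Take the temperature at the centre of the bed daily from setup, since feeds can heat up on different days yet match at harvest. Tubs this small may barely warm, but if one feed runs hotter, report that its result may reflect heat as well as nutrition.
- At harvest, count the larvae, rinse, blot and weigh them, and weigh all the residue.

Harvest when the first prepupae darken, probably after two to three weeks, and note the day. Dry subsamples of everything to constant weight at 60°C, because differences in water would otherwise distort the comparison.

Using dry weights, feed conversion ratio is feed given divided by larval gain, and waste reduction is feed minus residue, divided by feed. For example, 100 g of feed giving 10 g of gain and 60 g of residue means a ratio of 10 and 40% reduction. The missing 30 g was mostly respired by larvae and microbes. Two extra bins per feed without larvae will show how much microbes remove alone.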